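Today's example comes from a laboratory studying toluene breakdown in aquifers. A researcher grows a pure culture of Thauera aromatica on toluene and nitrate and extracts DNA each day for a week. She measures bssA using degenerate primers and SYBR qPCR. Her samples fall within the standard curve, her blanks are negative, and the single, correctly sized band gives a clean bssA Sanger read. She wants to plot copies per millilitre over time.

Can she trust those checks? Recall when they mislead us. In DNA from groundwater or soil, broad primers encounter thousands of different genomes. They may amplify many unrelated fragments of similar length, each too rare to show in a Sanger trace, and SYBR adds them all to the count. There we would treat the result as potentially inflated until we had deep-sequenced the products and compared uncontaminated samples.

Her DNA, however, comes from one organism. A single genome offers few opportunities for mispriming, and a substantial wrong product would generally appear as another band or a mixed trace. She sees neither, so the ordinary checks are adequate and she can proceed.

She converts each Cq to copies per reaction with her standard curve. She multiplies by the elution volume divided by the template volume, allows for any dilution, and divides by the millilitres of culture extracted. Then she plots those values against time, showing the spread among replicates and keeping the extraction procedure constant so that the days are comparable.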